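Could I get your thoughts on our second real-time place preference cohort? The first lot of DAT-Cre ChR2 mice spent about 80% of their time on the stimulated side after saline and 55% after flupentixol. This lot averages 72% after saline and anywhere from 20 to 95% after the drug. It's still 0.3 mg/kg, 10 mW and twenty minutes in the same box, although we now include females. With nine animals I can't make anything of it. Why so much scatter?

The likeliest explanation is that flupentixol is reducing movement, so some mice park on one side. An animal that rarely crosses can score 20% or 95% depending on where it stops, whereas one that has lost the reward but keeps exploring should land near 50%.

Your existing data should separate the main possibilities.

1. Check for immobility by plotting each mouse's drug-day preference against its crossings and distance travelled, alongside cohort one. If the extremes come from mice with few crossings, pilot 0.1 and 0.2 mg/kg and use the highest dose that preserves exploration.
2. Drug exposure or sensitivity may differ. Label that plot by sex and weight. Separation by sex would justify piloting doses in each, although nine animals can only give a hint. If both sexes move less than the first cohort, check the dilution, salt correction and injection interval. A mouse with normal movement and preference may have had a misplaced injection, so retest with fresh solution.
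3. A learned side preference may be carrying over. If low scorers sit where stimulation used to be, and high scorers kept the same stimulated side, counterbalance side and drug order, and confirm a neutral laser-free baseline between tests.
4. Stimulation may be weaker in some mice. The drop from 80 to 72% could easily be sampling noise, but check fibre placement and expression in any that were near chance on saline.

For the rerun, give each mouse saline and both lower doses in counterbalanced order, at least three days apart, with a fixed injection interval. Give opsin-free controls the same doses and light, since flashes that an undrugged mouse ignores might rouse a sluggish one and shift where it settles. Set a minimum crossing count beforehand, perhaps ten, report how many fail it, and show paired individual points. Check that the first cohort's 55% wasn't also an average of parked mice.

If every dose that reduces preference also suppresses movement, switch to nose-poke self-stimulation across several frequencies. A rightward curve shift with a preserved maximum rate is much better evidence of reduced reward.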